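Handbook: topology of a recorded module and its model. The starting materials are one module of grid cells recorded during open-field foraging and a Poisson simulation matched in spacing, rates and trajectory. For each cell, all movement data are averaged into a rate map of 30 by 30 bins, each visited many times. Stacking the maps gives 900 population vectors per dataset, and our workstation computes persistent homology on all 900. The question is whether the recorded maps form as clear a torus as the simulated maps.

The usual approach is to run one identical pipeline on both datasets, and its flaw appears when that pipeline selects time points. Random selection weakens recorded tori, while keeping the most active moments weakens Poisson ones, so such comparisons need both rules. Here, every movement sample contributes to a map and every bin is analyzed. No moments are selected, so go ahead with the single pipeline.

1. Use the same speed threshold, bin edges and smoothing for both sets of maps. Unequal smoothing would change their noise levels.

2. Standardize each cell's map and project each dataset onto six principal components, retaining all 900 points. This puts the clouds on an equal footing.

3. Compute persistent homology through H2 with the same distance metric. A torus should give two long H1 bars for its loops and one long H2 bar for its cavity.

4. Build an ideal reference R from each dataset's own barcode B, because the question concerns each one's clarity. Keep the two longest H1 bars and the longest H2 bar, shrink the others to their dimension's minimum length, and lengthen the second H1 bar to match the first.

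5. Calculate Γ = 1 − d(B/u(B), R/u(R)) separately for H1 and H2. Here d is bottleneck distance, and u is the largest difference in births or deaths between any two bars of a barcode. Dividing by u removes overall scale.

6. Shift each cell's spike train independently in time, rebuild the maps and rescore, repeating many times. Both real scores should exceed the shuffled ones, since smoothing alone can create structure.

7. Check that the long bars overlap, because the loops and cavity must coexist.

8. Repeat the simulation about 20 times to show its variability, and report the recording against that spread. State that the conclusion concerns time-averaged maps.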